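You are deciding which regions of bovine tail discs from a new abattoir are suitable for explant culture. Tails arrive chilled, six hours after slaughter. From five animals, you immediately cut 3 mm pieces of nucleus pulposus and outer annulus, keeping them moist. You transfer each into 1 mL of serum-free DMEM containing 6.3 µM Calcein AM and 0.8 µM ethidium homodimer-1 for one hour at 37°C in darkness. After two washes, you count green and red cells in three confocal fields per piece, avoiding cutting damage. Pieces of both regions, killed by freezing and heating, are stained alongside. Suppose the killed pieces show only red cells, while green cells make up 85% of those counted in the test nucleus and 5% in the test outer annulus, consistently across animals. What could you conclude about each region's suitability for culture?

A fall from 85% to 5% within the same discs is a lot to blame on transport. Six hours and chilling could cost some cells, and the regions may differ in tolerance, but I would not expect nearly all the annulus cells to die. The pieces stayed moist and I avoided cutting damage, so my handling is an unlikely cause. Nor would unlucky fields repeat across five animals.

The dyes themselves work, since the nucleus turns green and killed tissue turns red. But what shows that a living annulus cell would turn green here? Calcein AM has to reach that cell intact before its esterases can make it fluoresce. The nucleus is a highly hydrated gel, whereas the outer annulus is tightly layered collagen, through which an hour may deliver too little dye. My killed pieces show only that ethidium, a different molecule, gets into tissue already altered by freezing and heating.

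A living cell that received too little calcein would still exclude ethidium, so it would stay dark and drop out of my count. If a field held 400 living cells and 95 dead ones, and only five of the living stained, I would record 5% viability in tissue that was about 81% alive. That requires a severe staining failure, but it would recur in every animal because they share the same tissue structure. Truly dead annulus would give the same percentage, and I cannot separate the two without knowing how many cells went uncounted.

I would therefore repeat the annulus staining, then section the pieces and apply a nuclear counterstain directly to the sections, where access is no obstacle. Many nuclei without ethidium would point to living cells I had missed, while ethidium in nearly all of them would support real death.

I am reasonably confident that the nucleus is suitable, at least at the depths imaged, and would begin culturing it. The outer annulus remains undetermined, and I would not reject it before making that count.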